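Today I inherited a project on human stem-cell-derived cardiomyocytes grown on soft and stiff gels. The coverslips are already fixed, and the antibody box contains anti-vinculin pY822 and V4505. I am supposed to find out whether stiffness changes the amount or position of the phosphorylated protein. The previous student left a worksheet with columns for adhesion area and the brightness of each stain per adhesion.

Scoring each V4505-positive adhesion would be routine, but it assumes that V4505 sees phosphorylated vinculin. In fixed developing mouse heart it misses the pY822 pool, which is mostly cytoplasmic dots. I do not know whether these cultures share that behavior.

I will therefore outline whole cells using alpha-actinin, measure background-corrected pY822 throughout them, and compare N-cadherin-marked borders with interiors. Any dots lacking V4505 stay in while I test them. Loss after phosphatase and agreement with another pY822 antibody would support them, although their disappearance in Y822F cells would be more convincing.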